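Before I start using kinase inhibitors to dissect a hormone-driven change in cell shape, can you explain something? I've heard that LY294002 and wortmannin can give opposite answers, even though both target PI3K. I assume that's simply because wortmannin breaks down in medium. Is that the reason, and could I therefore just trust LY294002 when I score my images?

They do disagree: LY294002 stops parathyroid hormone from elongating mature IDG-SW3 cells, and wortmannin doesn't. The reason is unsettled. Decay is possible, but so is LY294002 acting elsewhere, perhaps on L-type calcium channels.

Because the drugs are chemically unrelated, use both from the beginning, in separate wells. Renew the wortmannin, measure phospho-Akt near the start and at the end, and adjust until each maintains suppression. If only LY294002 then blocks your shape change, investigate off-targets. If both block it, treat PI3K as required.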